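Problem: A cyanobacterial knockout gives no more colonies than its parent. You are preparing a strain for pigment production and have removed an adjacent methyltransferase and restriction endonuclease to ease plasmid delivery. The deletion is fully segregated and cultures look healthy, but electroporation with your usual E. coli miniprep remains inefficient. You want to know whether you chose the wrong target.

Dismissing this target now could mean overlooking a strong barrier. Methyltransferase loss can unsilence a nuclease that cuts methylated plasmid, cancelling the benefit of the deletion. Build an endonuclease-only knockout and divide its colonies per microgram by the parent's, using plasmid with unprotected sites. Only a ratio tightly around one justifies dismissal. Then give the original knockout plasmid isolated from itself and from the parent. Suspect a substitute barrier if its own works much better, especially if re-expressing the methyltransferase, compared with empty vector, helps only the parent-derived plasmid.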